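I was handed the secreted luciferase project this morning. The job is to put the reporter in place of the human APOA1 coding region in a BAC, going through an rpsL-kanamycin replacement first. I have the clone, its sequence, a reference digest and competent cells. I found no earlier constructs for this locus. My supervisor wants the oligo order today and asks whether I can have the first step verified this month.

My instinct is to copy the gene's direction, since the cassette drives itself and gets discarded. But I need E. coli to maintain it first. In transthyretin BACs, that takes a cassette facing against the gene. Nobody knows why, or whether APOA1 behaves similarly, so I'll make both versions together. Two extra oligos cost less than a lost month.

My upstream arm is the 50 sense bases before the start codon. My downstream arm is the reverse complement of the 50 after the stop. Counting from the cassette's promoter end, primer segment A is its first 24 bases, and B is the reverse complement of its last 24. Written 5′ to 3′, upstream-A with downstream-B follows the gene, while upstream-B with downstream-A opposes it.

I'll screen both junctions in 96-well plates, digest positives, and retransform under backbone and kanamycin selection. I won't report success until one version regrows streptomycin-sensitive with the right pulsed-field pattern. If I could afford only one, I'd try the opposing version, on weak evidence. Luciferase faces forward regardless.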